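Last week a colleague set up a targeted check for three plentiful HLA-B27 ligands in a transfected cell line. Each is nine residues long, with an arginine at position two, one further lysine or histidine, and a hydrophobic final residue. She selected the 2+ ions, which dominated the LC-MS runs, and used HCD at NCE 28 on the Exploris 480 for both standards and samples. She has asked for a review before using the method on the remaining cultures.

The thing to check in this method is whether any selected ion has more charges than it has Arg, Lys and His residues. When that happens, a loosely held proton probably helps the backbone break, and the best energy for a short 3+ ion can drop to around 15. Even an assay needing five fragments can then lose sensitivity by staying in the twenties.

Her peptides each have two basic residues, and she isolates them with two charges. The charge equals the count without exceeding it, so that concern does not apply. The hydrophobic C-termini do not alter the verdict, since the count over the whole peptide is the better guide. Her choice of 28 sits within the normal starting range of 26 to 30 for such precursors.

Individual tuning might add some signal, but it is a low priority for confirming plentiful ligands. She should run the remaining cultures as planned, matching retention times and fragment patterns to the standards recorded at the same energy. I recommend no change.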